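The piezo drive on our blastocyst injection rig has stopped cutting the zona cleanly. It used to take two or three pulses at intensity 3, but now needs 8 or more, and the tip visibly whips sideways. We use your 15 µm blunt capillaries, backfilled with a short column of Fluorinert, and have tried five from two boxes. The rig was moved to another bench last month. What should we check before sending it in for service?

The likeliest cause is a loose or misaligned mounting after the move, which turns the forward pulse into sideways whip. Five capillaries from two boxes make bad glass unlikely.

Retighten everything from the microscope adapter to the piezo unit and holder. Shorten the holder's overhang, seat the capillary fully and replace any worn grip head seals. Make sure that the cable and tubing are slack, the capillary clears the dish rim and its tip points straight at the zona. Check that the bench is steady and any air table is floating.

Next, check the fluid, because bubbles absorb the pulse and too little Fluorinert damps the tip poorly. Purge the line if it is oil-filled, and load a continuous column of roughly 10 to 15 mm near the tip. Reseat the controller cable and confirm that the pulse speed setting hasn't changed.

Test on spare embryos after each change, starting at intensity 2 or 3 with the tip just touching the zona. Avoid using 8 on valuable ones.

If it still whips, try a borrowed drive on your rig. If that cuts cleanly, send yours in with its holder and cable. Bevelled, spiked pipettes will let you inject blastocysts without the piezo meanwhile.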